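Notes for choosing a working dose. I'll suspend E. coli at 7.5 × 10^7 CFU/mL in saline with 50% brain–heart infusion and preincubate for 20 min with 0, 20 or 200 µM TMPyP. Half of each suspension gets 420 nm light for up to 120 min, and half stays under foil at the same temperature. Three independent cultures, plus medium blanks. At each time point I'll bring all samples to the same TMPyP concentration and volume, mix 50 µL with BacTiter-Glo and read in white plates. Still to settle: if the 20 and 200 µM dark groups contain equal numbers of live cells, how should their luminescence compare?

TMPyP absorbs some of the yellow-green light that luciferase emits, so 200 µM would ordinarily read lower than 20 µM for the same amount of ATP. Bringing every sample to the same TMPyP concentration and volume takes care of that, because all wells lose the same fraction of their light.

Could the different pretreatments still change how well the cells lyse? TMPyP is cationic and binds the outer membrane, but to matter it would have to protect cells from the reagent, or assist an otherwise poor extraction. BacTiter-Glo is formulated to extract ATP from intact E. coli, and this density is within its working range, so there is little room for improvement and no good reason to expect protection.

With equal numbers of live cells, the 20 and 200 µM dark groups should therefore give about the same luminescence, within the scatter of the three cultures. I'll subtract medium blanks adjusted to the same final TMPyP concentration, then express each illuminated sample relative to its own dark partner at that time point.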